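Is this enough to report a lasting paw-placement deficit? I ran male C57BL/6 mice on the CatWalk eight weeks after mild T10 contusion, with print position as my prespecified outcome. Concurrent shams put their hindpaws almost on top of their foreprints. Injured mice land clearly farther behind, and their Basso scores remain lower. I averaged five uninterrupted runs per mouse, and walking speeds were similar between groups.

Yes, go ahead with the usual analysis. Print position becomes misleading when uninjured animals already place their paws abnormally, as A/J mice do. That baseline can conceal a mild injury and is a reason to turn to paw-support patterns.

Your C57BL/6 shams place their paws normally, so nothing is being concealed and you have no reason to switch outcomes. Compare the per-mouse means with a two-sided test, and report the increase with its confidence interval. The similar speeds and lower Basso scores both support reading it as a persistent deficit.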